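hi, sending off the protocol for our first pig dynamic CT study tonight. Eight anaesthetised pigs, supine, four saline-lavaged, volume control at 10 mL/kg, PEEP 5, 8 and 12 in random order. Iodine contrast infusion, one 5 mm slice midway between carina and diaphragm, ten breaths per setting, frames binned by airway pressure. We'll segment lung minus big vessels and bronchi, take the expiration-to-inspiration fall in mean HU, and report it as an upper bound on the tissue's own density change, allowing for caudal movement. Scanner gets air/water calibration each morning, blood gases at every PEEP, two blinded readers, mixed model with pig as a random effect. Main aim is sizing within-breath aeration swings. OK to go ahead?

Mean HU reflects whatever gas, tissue, blood and iodine occupy the slice at that instant. Daily calibration handles scanner drift, and random PEEP order spreads the effects of evolving injury. Pressure binning should identify the breath's extremes reasonably well in volume control, provided the inspiratory and expiratory limbs are kept apart and frames are short relative to the breath.

The upper bound depends on more than movement being caudal. On inspiration, the fixed plane samples lung that previously lay cranial to it. If that lung is better aerated, the measured fall is exaggerated and the bound holds. If it is denser, the fall is understated. Basal collapse after lavage makes the first case plausible, but injury is patchy, and healthy lungs or higher PEEP may have a flat or reversed gradient. Displacement could match or exceed the 5 mm slice thickness, so even tissue with no density change could produce a swing of either sign. Removing large vessels does not remove that gradient.

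Iodine supplies another signal unrelated to gas. Inflation can squeeze enhanced blood out of small vessels that remain inside the mask, enlarging the fall, while accumulating contrast changes the attenuation of the non-gas fraction between settings. This probably inflates the swing, but by an unknown amount that may differ after lavage. Since roughly 10 HU corresponds to one percentage point of gas fraction, it matters when sizing aeration.

I would go ahead with two changes. Add short end-expiratory and end-inspiratory breath-hold volume scans at each PEEP, using matched landmarks to estimate displacement and the local density gradient, and claim an upper bound only where these support it. Also, acquire the aeration series before giving contrast. I am fairly sure the bound is not guaranteed as written, although the errors may prove modest.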